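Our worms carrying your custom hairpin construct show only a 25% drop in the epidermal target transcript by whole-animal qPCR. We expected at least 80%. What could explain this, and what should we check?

My best bet is that whole-animal qPCR is understating the knockdown. If the gene is also expressed in the germline, intestine or other tissues, even complete epidermal loss could give only a 25% drop. An extrachromosomal array dilutes the effect further, because some animals lack it and the carriers are mosaic. Check the expression pattern, then repeat with hand-picked, marker-positive worms from three independent lines, using non-array siblings as controls. Use L4s to avoid embryos, and integrate the best line if transmission is poor.

Next, check the assay. Primers within the hairpin fragment can amplify the transgene's RNA or contaminating array DNA, hiding real silencing. Put them outside that fragment and across an exon junction, treat with DNase, and include a no-RT control. Match stages closely too, since many epidermal transcripts swing severalfold with each molt. Three biological replicates and two stable reference genes are sensible, as 25% is only about 0.4 cycles.

The knockdown may also be weak in reality. Inverted repeats delete readily in bacteria, so digest or sequence the prep that was injected, and remake it in a stable cloning strain at 30°C if it is short. Confirm that the fragment covers all the epidermal isoforms and that the promoter is active at your sampling stage. A promoter active mainly in hyp7 can leave the seam cells untouched, even with systemic RNAi intact. Spread varies between constructs, so check both cell types when you image, and add a seam-driven hairpin if needed.

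The most decisive test is single-molecule FISH with probes outside the hairpin, or imaging an endogenously tagged target. Strong epidermal loss means the construct works and you need only change the readout. Run feeding RNAi against the same fragment alongside it. If feeding works and the hairpin doesn't, change the promoter or raise the injected concentration. If both fail, try a different 400 to 800 bp fragment.

Should RNAi remain too weak, an auxin-inducible degron with epidermal TIR1 is a good fallback, measured at the protein level.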